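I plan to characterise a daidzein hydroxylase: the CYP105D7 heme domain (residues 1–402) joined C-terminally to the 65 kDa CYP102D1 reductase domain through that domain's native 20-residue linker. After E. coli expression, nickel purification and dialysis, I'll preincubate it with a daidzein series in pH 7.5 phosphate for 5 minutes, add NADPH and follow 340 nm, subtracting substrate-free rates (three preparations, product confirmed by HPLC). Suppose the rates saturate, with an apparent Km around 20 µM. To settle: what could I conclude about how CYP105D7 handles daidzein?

The first consideration is whether the fused reductase changes the pocket being studied. It is larger than the heme domain, but it is tethered by a 20-residue linker and delivers electrons at the proximal face of the heme, opposite the substrate pocket. Natural P450 fusions work with this arrangement. Changing a conclusion of affinity in the tens of micromolar would take a severalfold distortion, and nothing here suggests one. Electron delivery and turnover are much more likely to depend on the partner.

The reagents also have side effects. Imidazole from nickel purification can ligate the heme, but thorough dialysis leaves far less than the concentration needed to compete. Daidzein is partly ionised at pH 7.5 and absorbs at 340 nm, perhaps contributing roughly 0.5 to 1 absorbance unit at 100 µM in a 1 cm cell. This is mainly a fixed offset, which the preincubation allows to settle. It would mimic saturation only if total absorbance left the linear range or daidzein precipitated. Both are unlikely around 20 µM, though the highest concentrations deserve a check, with cosolvent held constant.

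Finally, NADPH can be spent making peroxide or water. Subtracting substrate-free rates removes the basal leak, but leaves any uncoupling stimulated by daidzein. That could inflate the maximum rate considerably. However, coupled and uncoupled turnover both rise with occupancy by daidzein, so the half-saturation point should move little, and HPLC independently establishes hydroxylation.

The reasonable conclusion is that the CYP105D7 heme domain accepts and hydroxylates daidzein, with saturable kinetics and an apparent Km near 20 µM in this fusion. That is a fair working estimate for CYP105D7, although it is not a dissociation constant. The maximum rate describes NADPH consumption by the construct, and converting it to a hydroxylation rate requires the amount of product formed per NADPH.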